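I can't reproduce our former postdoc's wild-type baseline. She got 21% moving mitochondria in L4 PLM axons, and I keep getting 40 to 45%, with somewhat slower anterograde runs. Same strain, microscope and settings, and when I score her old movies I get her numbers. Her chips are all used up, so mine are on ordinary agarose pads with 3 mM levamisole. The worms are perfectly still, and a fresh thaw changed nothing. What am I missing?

My best bet is the levamisole. If her chips held worms without drug, you are measuring a different physiological condition. Levamisole is a cholinergic agonist that stills the worm by contracting muscle, but in L4 PLM it can roughly double the moving fraction while slowing anterograde runs, which fits both of your changes. Your rescoring and fresh thaw already make scoring and strain drift unlikely.

Try drug-free mounting on 10% agarose in M9, with about 0.5 µl of 0.1 µm polystyrene beads (2.5% suspension) under a coverslip. In one session, split sibling L4s among beads alone, beads plus 3 mM levamisole and your usual pads. Image about fifteen per group, starting five to ten minutes after mounting, and score moving fraction and speed blind.

If beads alone give about 21% and adding drug restores 40%, you have your answer and a cheap replacement for her chips. If both bead groups are low, suspect your usual pads, particularly their buffer or drying. If everything stays high, compare growth temperature and feeding with her notes, then borrow a chip and run it with and without drug, since beads and chips may give different baselines. Check whether she loaded with any drug, too.

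Keep the liquid minimal, because excess lets worms wriggle, and register out small movements before making kymographs. Whichever mount you adopt, collect a new baseline with it and keep your levamisole data separate.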